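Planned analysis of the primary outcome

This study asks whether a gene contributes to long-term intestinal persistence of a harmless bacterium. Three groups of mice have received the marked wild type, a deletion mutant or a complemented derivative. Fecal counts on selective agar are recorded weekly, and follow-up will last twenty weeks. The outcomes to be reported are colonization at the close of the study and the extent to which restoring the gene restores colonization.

Equating negative feces with clearance could exaggerate the mutant's defect and understate rescue. Internal carriage can outlast detectable shedding by months, even at wild-type levels in a complemented strain.

We will therefore retain all mice through week twenty, whatever their fecal status, and culture proximal small intestinal, ileal, cecal and colonic contents separately. Colonization and rescue will be judged from CFU/g and the proportion positive in each segment, with shedding duration reported separately. Because hidden carriage has been little studied across organisms, each animal's counts will be checked against a same-day fecal sample.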